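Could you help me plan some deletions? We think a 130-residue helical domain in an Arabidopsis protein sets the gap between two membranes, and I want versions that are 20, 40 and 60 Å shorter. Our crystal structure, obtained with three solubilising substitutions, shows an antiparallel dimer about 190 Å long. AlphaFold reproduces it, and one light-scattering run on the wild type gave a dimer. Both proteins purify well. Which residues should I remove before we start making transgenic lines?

Your deletions depend on the domain being extended in solution, which remains untested. Two hairpins can form a four-helix dimer with the same mass and half the reach. Similar packing energies mean that AlphaFold and a crystal can both miss this, and your cuts might then remove a turn or wreck the core.

1. Measure masses for wild type and variant over a tenfold concentration range, since the substitutions could alter assembly.

2. Collect size-exclusion-coupled small-angle X-ray scattering on the isolated wild-type domain, where one species dominates. This is the decisive experiment.

3. Read the maximum dimension from the distance distribution, P(r). At 1.5 Å per residue, expect about 195 Å if extended, or around 100 Å if folded back. Allow for residues missing from the crystal.

4. Fit ln[qI(q)] = constant − q²Rc²/2, where I is intensity and q = 4π sin(θ)/λ, over the linear region with qRc below about 1.3. A cross-sectional radius Rc of 8–9 Å suggests two helices, and 10–14 Å suggests four. These empirical ranges fail for mixtures and globular proteins.

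5. Fit complete candidate models to the entire curve. Look for χ² around 1–2, patternless residuals, and matching mass, length and thickness.

6. If hairpins are indicated, build and refit that model. Should an extended antiparallel tetramer structure be available, halve it centrally and connect neighbouring helix ends with short loops, keeping the hydrophobic core.

7. Run replicated molecular dynamics alongside controls shifted in register by one to eight residues. A plausible model should hold steady while the controls drift. Distinguishing similarly shaped registers or orientations still takes crosslinking or mutagenesis.

Evidence on how often this happens is thin, so let your scattering decide. If the rod holds, remove two, four and six heptads, about 10.5 Å each, preserving the antiparallel pairing, and remeasure each construct. If the domain is compact, redesign around matched cuts in both arms before transforming any plants.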